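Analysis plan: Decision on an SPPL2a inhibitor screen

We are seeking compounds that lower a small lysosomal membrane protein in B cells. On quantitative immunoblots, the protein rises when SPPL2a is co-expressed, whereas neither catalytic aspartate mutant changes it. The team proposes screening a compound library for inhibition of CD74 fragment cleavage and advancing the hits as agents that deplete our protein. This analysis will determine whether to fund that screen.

The screen's rationale is that cleavage sustains the protein. Our mutants cannot establish this, since losing either aspartate could also release an uncleaved partner from protective binding. A potent cleavage inhibitor might then leave the protein untouched.

Before funding, we will select a PAL-motif mutant with both aspartates intact, normal expression and localization, and no detectable CD74 fragment cleavage. We will blot it alongside the original constructs and estimate R = (mutant − vector)/(wild type − vector) from normalized target levels. Decisions will rest on confidence intervals, because a nonsignificant difference from wild type does not demonstrate equivalence. Association will be measured by co-immunoprecipitation, adjusted for target recovery.

We will proceed if all inactive mutants have R near zero and remain bound. We will reject the screen's rationale if any has R near one. Should the PAL mutant retain the effect while the aspartate mutants lose effect and binding, we will develop a binding-disruption assay instead. Loss of both properties throughout will defer the decision.

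Such protection is documented for one protease and partner, and its frequency is unknown. Either campaign will also require confirmation with endogenous proteins.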